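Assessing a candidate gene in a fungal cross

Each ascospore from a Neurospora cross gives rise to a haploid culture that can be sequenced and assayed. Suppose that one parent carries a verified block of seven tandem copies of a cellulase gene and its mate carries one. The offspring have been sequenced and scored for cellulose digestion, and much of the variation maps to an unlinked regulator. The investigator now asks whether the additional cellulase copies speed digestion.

Most investigators begin by comparing offspring grouped by the marker nearest the block. This assumes that the block keeps its length, yet repeats can be gained or lost with no change in that marker. For a linear effect, the comparison retains the fraction f = (difference in mean copies between marker classes)/(difference between parents). If the classes were to average three copies and one, f would be one third. Required sample size scales as 1/f², so about nine times as many offspring would be needed.

How often a given array changes cannot be assumed, so count it in every phenotyped offspring, ideally from the culture assayed. Divide mean deduplicated coverage of the repeat unit by coverage of its single-copy flanks. Then split the offspring by regulator allele, confirm that each group contains low and high counts, and regress digestion on copies within each. Give both slopes with confidence intervals, because one regulator allele may leave extra copies without effect.

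A slope that persists among carriers of the amplified parent's haplotype points to dosage over linked variation. Confirm it using otherwise identical clones of the responsive background, with counts rechecked. Include a single-copy clone, since the response may level off early.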